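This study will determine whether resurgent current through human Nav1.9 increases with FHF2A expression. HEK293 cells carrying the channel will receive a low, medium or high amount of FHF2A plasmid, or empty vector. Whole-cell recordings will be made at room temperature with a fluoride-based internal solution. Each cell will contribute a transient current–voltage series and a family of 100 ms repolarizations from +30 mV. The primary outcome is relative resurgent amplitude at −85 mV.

Measurement will be confined to a fixed early interval, beginning when empty-vector tails have largely subsided and ending before the slow inward current emerges, because resurgence peaks only about 2 ms into repolarization. The largest leak-subtracted inward value there will be expressed as a percentage of peak transient current near −30 mV. The slow, sustained component requires no FHF and is probably window current, so a full-sweep maximum could misattribute it to FHF2A. It will be tabulated separately and will not be subtracted, since its later growth would bias the outcome downward.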